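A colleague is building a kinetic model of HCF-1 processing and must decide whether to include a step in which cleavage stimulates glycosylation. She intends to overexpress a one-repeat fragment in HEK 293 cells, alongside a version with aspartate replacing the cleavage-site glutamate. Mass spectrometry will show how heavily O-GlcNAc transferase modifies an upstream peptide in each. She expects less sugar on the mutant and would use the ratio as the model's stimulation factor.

The ratio would build a mutation artifact into her model. Even aspartate at the cleavage site lowers upstream glycosylation, probably because the mutant holds on to the enzyme and keeps it from nearby targets. When cleavage is prevented by disrupting docking, glycosylation stays close to wild type.

She should base the decision on a construct that retains glutamate 10 and has alanines at repeat threonines 17, 19, 21 and 22. A second construct, lacking the whole recognition sequence, should confirm it. Both must be expressed at the same level as wild type and shown to remain uncut. She should then analyze each mutant, the wild-type precursor and the cleavage product separately, dividing each glycoform's signal by the total for that peptide, unmodified form included.

Similar distributions would mean that the fragment's model needs no stimulation step, whatever the aspartate mutant shows. Extending the model to full-length HCF-1 at native levels would require its own check. My recommendation is to drop the proposed ratio and fit the model using the docking mutant and deletion.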